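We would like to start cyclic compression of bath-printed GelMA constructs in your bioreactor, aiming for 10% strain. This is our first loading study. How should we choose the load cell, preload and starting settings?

Measure a printed sample's modulus before choosing the load cell or preload. GelMA printed in a gelatin microparticle bath can be over ten times softer than molded gel even at full infill, probably because trapped particles melt out and leave pores. If you only have molded data, divide by 15 to 20 as a rough guess for that bath, though your ink may differ. For such soft discs, I would start with a load cell of about 0.25 to 0.5 N, a preload of at most about 0.5 mN per disc, and displacement-controlled loading to 10% strain at 1 Hz for an hour a day.

Check that choice against your expected force, which is roughly modulus times area times strain. An 8 mm disc gives about 0.1 N at 20 kPa, but only 5 mN at 1 kPa. Multiply by the number of constructs sharing the sensor, and choose a capacity two to five times that total, allowing for platen weight. So 0.25 to 0.5 N suits about a dozen soft discs, while one needs the most sensitive cell your platen allows. At 20 kPa, use about 5 N for a dozen or 0.5 to 1 N for one. Confirm the available cells and overload limit for your model.

Use the preload only to find contact, since even 5 mN could compress a soft print by 10%. Equilibrate the constructs in medium at 37 °C for at least 24 hours, measure their swollen height, and zero the force with the platen submerged but clear of the gel. Approach at about 0.01 mm/s until the force reaches about 1% of the printed modulus times the sample area. If that is lost in noise, set contact from the measured height instead.

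Add a 2% static offset to maintain contact, then cycle sinusoidally between 2% and 12%. For a 2 mm construct, that means a 0.04 mm offset and 0.2 mm of travel. Check whether the software expects amplitude or peak-to-peak travel. If 10% must be your maximum, use 2% to 10%. Give cells three to seven days to recover after printing, then recheck height and modulus, since growth can soften the gel. Use half the travel for the first two sessions.

Run a full session with cell-free constructs first. If the sensor resolves your forces, a flat stretch at zero force means the platen is lifting off, so drop to 0.5 Hz or increase the offset. Peak force should ease and then settle, whereas a sudden fall suggests cracking or slipping. Under a shared platen, match heights within about 2%, and keep offset-only controls alongside.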